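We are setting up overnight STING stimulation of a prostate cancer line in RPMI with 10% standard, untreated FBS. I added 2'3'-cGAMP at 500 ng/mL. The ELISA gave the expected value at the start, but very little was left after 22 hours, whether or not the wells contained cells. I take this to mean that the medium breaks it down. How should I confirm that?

Repeat the cell-free incubation with and without an ENPP1 inhibitor, added 30 minutes before the cGAMP. Divide each 22-hour concentration by its starting value. Restored recovery with the inhibitor would confirm your interpretation.

Loss without cells would be surprising in charcoal-stripped FBS, which can lack cGAMP-hydrolyzing activity. Your serum is untreated, however, so its soluble ENPP1 is the likely explanation and your reading is sound. Dilute the unprotected overnight samples only lightly, and dilute fully inhibited ones as you did the starting samples.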